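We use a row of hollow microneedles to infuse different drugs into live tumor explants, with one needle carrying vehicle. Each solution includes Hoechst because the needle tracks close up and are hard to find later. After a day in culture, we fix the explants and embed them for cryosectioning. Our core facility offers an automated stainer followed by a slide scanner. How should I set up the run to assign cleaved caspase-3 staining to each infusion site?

**Top answer:** Ask the core to scan the slides dry before they enter the stainer. Hoechst given to live tissue can keep its pattern through fixation and sectioning, then spread to all nuclei on wetting. The machine's first rinse could remove your only means of finding the sites, and a prescan under mountant carries the same risk.

1. Where possible, photograph the fluorescent spots in the whole explant. Section serially across the needle paths, so that each appears as a patch.
2. Thaw slides inside a closed jar of desiccant to keep condensation off, and let them air-dry shielded from light.
3. Scan the full sections without liquid or coverslips, including dye and tissue contours. If the scanner requires coverslips, use a microscope with an air objective. Confirm that every site shows before releasing the slides.
4. Run the immunostain on those slides and rescan. The core's usual DAPI is now harmless. Slides that were stained already can borrow a map from a neighboring dry section.
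5. Fit the second scan to the first by contours and holes, with the caspase channel hidden.
6. Transfer the site centers from the dry scan. Within regions of identical size and shape, compute stained area divided by tissue area, and compare each drug with vehicle.
7. Check the patch positions against the needle spacing and explant photograph. The fitting error should be much smaller than your regions.

Tissue between needles may have been exposed too. Infuse the highest dose at a solitary site, and space the needles according to how far its effect extends. To study dye penetration alone, skip fixation and freeze promptly.

The evidence comes from qualitative observations in tumor slices, so test a spare explant section by scanning, wetting and rescanning it. A marker fixed covalently in place should not need the dry scan.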